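A bead attached to a spinning molecular motor often traces a blob instead of a ring. Analysts who keep only clear rings discard many working motors, and can underestimate speed because the rings may be disproportionately slow. Their kinetic curves still fit well. Requiring a clean record has removed real cases while leaving a convincing result.

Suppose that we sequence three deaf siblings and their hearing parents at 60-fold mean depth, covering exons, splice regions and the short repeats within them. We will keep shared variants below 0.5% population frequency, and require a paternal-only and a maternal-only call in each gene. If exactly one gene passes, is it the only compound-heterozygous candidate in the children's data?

Here too, admission depends on a clean record, so true cases with noisy records go unseen. The parental call corresponds to the ring, and a carrier's ambiguously aligned reads beside a repeat to the blob. If carriers are missed independently with a small probability m, about 2m of true pairs are lost, although m is unknown here. The lone survivor could be a bystander wrongly blamed for the deafness.

To find its competitors, select on the children first. List all genes, including those never linked to disease, with at least two rare heterozygous coding or splice-region variants shared by all three. Let parental genotypes rank and phase the pairs. Before rejecting a variant called in neither parent, compare alternate read counts, depth, strand balance and nearby indels across the family, then verify surviving pairs by Sanger sequencing.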